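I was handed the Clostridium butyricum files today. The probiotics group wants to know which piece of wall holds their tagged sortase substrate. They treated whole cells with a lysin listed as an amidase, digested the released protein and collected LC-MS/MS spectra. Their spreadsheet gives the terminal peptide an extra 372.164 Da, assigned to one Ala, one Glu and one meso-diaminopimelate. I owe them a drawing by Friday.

A tetrapeptide stem missing its first alanine weighs exactly what an untrimmed tripeptide does. Whole cells carry hydrolases, and annotations can mislead, so I cannot assume L-Ala survived. Trimming occurs in C. difficile digests, though it may not here.

I'll search both forms and let several concordant, stem-specific fragments decide. Losing Glu (129.043 Da) while retaining Ala puts Glu first, and losing 89.048 Da puts Ala last. Losses of 71.037 and 200.080 Da would put Ala first. An alanine-free companion at +301.127 Da would corroborate trimming.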